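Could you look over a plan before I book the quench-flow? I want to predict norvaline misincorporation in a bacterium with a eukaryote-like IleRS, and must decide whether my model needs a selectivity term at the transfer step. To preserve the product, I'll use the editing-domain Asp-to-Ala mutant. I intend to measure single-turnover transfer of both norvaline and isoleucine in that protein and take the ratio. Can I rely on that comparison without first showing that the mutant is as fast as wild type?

Yes. Two transfer rates measured in the same mutant give that mutant's selectivity, whether or not it keeps pace with wild type. Carrying the ratio over to the native enzyme is an inference, and your model description should call it one.

Borrowing the wild-type isoleucine rate is what would get you into trouble. The substitution cuts steady-state isoleucine charging three- to fourfold in some IleRSs, and transfer itself is about 3.5-fold slower in one eukaryote-like bacterial enzyme, possibly in others too. Such a loss would look like rejection of norvaline. Your design avoids that, so run it as follows.

1. Preform each adenylate for 5 min at 30 °C, using 20–30 μM mutant, 8 mM ATP and 0.008 units/μl inorganic pyrophosphatase. Use 5 mM isoleucine. For norvaline, the 16 mM that works for valine is a starting guess, which you can test by raising it.

2. Mix with limiting labelled tRNA in the quench-flow, drawing on one tRNA batch throughout.

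3. Run isoleucine first and follow it to a plateau. Repeat with double the enzyme, going higher if the rate keeps rising.

4. Choose the sampling window from that saturated curve. If you are adapting a wild-type schedule and the mutant is slower, try multiplying the times by the wild-type rate divided by the mutant rate.

5. Run norvaline at the same enzyme concentration, adding later points if product is still accumulating.

6. Fit each curve to P(t) = A(1 − exp(−kt)), where A is the plateau, and calculate S = k(Ile)/k(norvaline). Use only these fitted constants, because steady-state rates also reflect other steps and the amount of active protein.

Book the instrument for both amino acids. Include a transfer selectivity term if S differs from one by more than your experimental error, and otherwise leave it out.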